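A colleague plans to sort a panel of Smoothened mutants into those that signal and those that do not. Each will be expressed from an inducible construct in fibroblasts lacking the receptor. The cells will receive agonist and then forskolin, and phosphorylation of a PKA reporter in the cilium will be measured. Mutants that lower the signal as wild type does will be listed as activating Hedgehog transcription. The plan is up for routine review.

Add Gli1 mRNA measurements for every mutant, and run both assays with and without SAG, beside null and wild-type cells. Reporter suppression alone cannot support this list. The pseudosubstrate mutant W622A/R632A/R633A lowers the signal yet fails to induce Gli1, so the plan would call it active. Nor does failed transcription imply lost suppression. Results vary between laboratories, which makes checking both in these particular cells necessary. Approve the plan once it has a separate column for each measurement, with transcriptional activity assigned from Gli1 and any disagreement reported.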